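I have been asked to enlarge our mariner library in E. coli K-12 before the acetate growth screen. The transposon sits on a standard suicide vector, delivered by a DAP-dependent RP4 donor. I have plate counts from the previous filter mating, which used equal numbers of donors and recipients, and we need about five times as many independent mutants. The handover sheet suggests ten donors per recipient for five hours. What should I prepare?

A quick calculation of the edited fraction could report success while I lose mutants, because dead recipients leave the denominator. Our vector lacks entry exclusion, so surplus donors can mate with the same cell repeatedly and kill it. I will put RP4 trbK inside the transposon, with a promoter and ribosome-binding site active in K-12, so that arriving DNA protects its new host. Then I will compare both vectors at 1:1 and 10:1 in triplicate, fixing recipient input and time. I will check survival against donor-free filters and choose by edited cells per mating.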